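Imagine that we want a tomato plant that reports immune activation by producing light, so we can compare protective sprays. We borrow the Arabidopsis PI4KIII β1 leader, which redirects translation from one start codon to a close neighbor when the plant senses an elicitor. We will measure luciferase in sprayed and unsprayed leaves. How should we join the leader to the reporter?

Your first instinct will be to put luciferase at start two and frameshift start one. In agroinfiltrated Nicotiana benthamiana, that arrangement is already on without elicitor. Keep the whole leader and the frameshift, but add a strong Kozak context at start one plus 15 nucleotides between the starts. That combination gives tight, inducible control in stable Arabidopsis, and is a reasonable prospect for tomato. So build it, compare it with the simpler junctions in replicated dual-luciferase assays on mock and elicited tomato, and only then commit to stable plants.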